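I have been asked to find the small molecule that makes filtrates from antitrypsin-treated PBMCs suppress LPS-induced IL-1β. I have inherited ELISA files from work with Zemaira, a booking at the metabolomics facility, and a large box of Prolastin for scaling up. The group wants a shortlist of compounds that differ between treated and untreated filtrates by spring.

A quick shortlist would probably describe filtrates that suppress nothing. The activity follows antitrypsin's free Cys232 thiol. Zemaira's purification includes reduction and leaves that thiol plentiful, but Prolastin has little, so I should expect essentially no effect. Its standing in ATP assays cannot help me, since those favor oxidized protein.

First I will buffer-exchange both products, measure thiols fluorimetrically, subtract the blank and divide by protein molarity, which is 77 µM at 4 mg/ml. With no validated cutoff, our old active lot is my reference.

Next I will treat cells at 4 mg/ml for 30 serum-free minutes, filter at 3 kDa and read thiols at once. Before submitting anything, I will check secreted IL-1β from fresh cells after six hours in filtrate with 1 µg/ml LPS, including untreated-cell, oxidized-protein and cell-free controls.

If Prolastin is inactive, it becomes my comparator and I order thiol-rich material. Small thiols are plausible candidates, but the evidence is slim. Selectively blocking Cys232 would test whether that residue really drives the effect.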